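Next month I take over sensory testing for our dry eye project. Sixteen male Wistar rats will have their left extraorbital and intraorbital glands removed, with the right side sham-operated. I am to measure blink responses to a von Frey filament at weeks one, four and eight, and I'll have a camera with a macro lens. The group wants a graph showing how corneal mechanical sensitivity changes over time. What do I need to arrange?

Above all, I need to record two answers for every press: did the eye blink while I was pressing, and did it blink immediately after I let go? At week one, the dry eye blinks less than sham under pressure but often blinks on release, which the sham eye rarely does. A single yes or no would make my first point look hypersensitive and bury the reduced pressure response.

Before starting, I'll fix the hold and the release window and keep them the same throughout. I'll try some pilot videos with the tip and lids both in frame to see whether they help me settle the timings.

At each session I'll restrain the rat and press the central cornea ten times per eye with the 0.008 g filament. The sham side should blink during about half of the presses.

For each eye I'll calculate the percentage of presses with a pressure blink, with a release blink, and with either. A press with both counts once in that last, pooled figure. Because dry eyes blink more on their own, I'll also score unstimulated windows as long as my release window and compare them with the release figure.

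I must watch my wording. The cause of release blinks is unknown, so I can't label them pain or discard them as artifact. Neither the pressure score nor the pooled score has been shown to be the true measure of sensitivity. Spontaneous blinking and capsaicin responses won't break a tie, since both are up at week one while pressure blinks are down.

Finally, I'll plot dry against sham with and without release blinks at all three visits. I expect both scores to exceed sham at weeks four and eight. Wherever they agree, I'll state my rule and move on. Wherever they disagree, the group gets both results, with no claim of hypersensitivity resting on the pooled one alone.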